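In mitotic Xenopus egg extract, the mouse transcription factor Myf5 is degraded less completely when added untreated from a reticulocyte lysate translation than when the translation is first treated with phosphatase. Assaying only untreated material therefore underestimates how much the extract can degrade.

Untreated Myf5 arrives already phosphorylated and reaches a hyperphosphorylated form, its slowest gel band, sooner. That form is stable until the extract's phosphatases remove some of its phosphates. The likely explanation for the difference is that phosphates added during translation give Myf5 a head start toward that form. Alternatively, lysate kinases carried into the extract may speed the shift, and the treatment may weaken them.

When the extent of degradation matters, compare preparations:

1. Split one radiolabeled translation into three portions, and leave one untreated.
2. Incubate the second with agarose-bound alkaline phosphatase for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Incubate the third identically with plain beads as a mock.
3. Pass each through a desalting spin column, such as BioSpin6, equilibrated in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
4. Add 2 µL of each to 18 µL of the same mitotic extract at 25°C, and sample from time zero through one hour.
5. Run the samples on an SDS gel. Sum all of the protein's bands at each time and divide by the sum at time zero. Compare final levels as well as rates. Lysates and extracts vary, so repeat to confirm any difference.

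For Myf5, phosphatase treatment increases degradation and delays hyperphosphorylation without preventing it. Which preparation better matches cells isn't established. Don't count on the treatment if the extract contains the phosphatase inhibitor microcystin, because even treated Myf5 then shifts rapidly.

Whether the effect extends to other proteins, other extracts or other translation systems isn't established. In those cases, run the comparison whenever turnover depends on phosphorylation, and look for a difference in either direction.

Untreated translation is fine for showing that Myf5 is degraded in mitotic extract but stable in interphase extract. Also leave Myf5 untreated for assays with fractionated ubiquitin ligase, the enzyme that tags it for degradation, because dephosphorylation strongly reduces tagging there.

Let the comparison decide. If all three portions match, use untreated substrate. If the mock differs from untreated material, heat or handling contributes, so judge the phosphatase effect against the mock. If only the phosphatase portion differs, report both treated and untreated results.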